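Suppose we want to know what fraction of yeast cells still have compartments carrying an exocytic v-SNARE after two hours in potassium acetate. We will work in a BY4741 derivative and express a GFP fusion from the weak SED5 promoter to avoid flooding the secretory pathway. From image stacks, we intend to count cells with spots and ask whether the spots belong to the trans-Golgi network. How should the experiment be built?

A spot is counted only when a compartment exists and holds enough fusion protein to stand out from its surroundings. Ignoring false detections, we can write F = C × D. Here F is the fraction of cells with spots, C is the fraction with compartments, and D is the probability that the reporter reveals them in such a cell. Reading F as C assumes that D is near one.

For the customary reporter, GFP-Snc1, that assumption fails. At low expression it quickly turns diffuse in nearly every acetate-starved cell, whereas matched GFP-Snc2 stays bright on a few enlarged puncta. Assuming that the matched strains have the same C, the difference lies in D. Its cause is unknown, but the design follows without it.

1. To keep D high, fuse one GFP to the N-terminus of Snc2, integrated at its own locus under the SED5 promoter. Tandem GFP does not rescue Snc1.
2. A spot does not identify itself, so add an integral trans-Golgi marker. Try Drs2-3xmCherry first. GFP-Tlg2 with mCherry-Snc2 is a workable fallback, although red Snc2 is dim. Confirm that the labels overlap in starved cells.
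3. A change needs a baseline, so image growing cells. Expect about five trans-Golgi puncta each, with Snc2 mainly on internal structures and at the necks of large buds.
4. Transfer cells to 2% potassium acetate. Because foci decline with time, image within the first 45 minutes and during the last 30. Expect about two enlarged Drs2 foci per cell, and none in roughly a tenth of cells.
5. Overlap means little without spots, so calculate F for each channel first, dividing cells with foci by cells examined. Then measure overlap.

The resulting fraction describes Snc2 alone and says nothing about the activity of native Snc1. We therefore build the GFP-Snc2 strain and report F as the fraction of cells with visible Snc2 compartments.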